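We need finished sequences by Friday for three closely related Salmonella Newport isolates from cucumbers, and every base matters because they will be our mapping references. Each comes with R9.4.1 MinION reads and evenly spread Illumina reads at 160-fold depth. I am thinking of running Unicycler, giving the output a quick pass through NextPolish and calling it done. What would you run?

That quick finish would leave a few dozen wrong bases per reference. In Salmonella Newport assembled by Unicycler from such reads, you get down to a handful, leaving aside hard-to-score regions, by first using medaka, a nanopore-based correction tool that takes minutes.

Expect errors to jump to a couple of thousand straight after medaka, and keep going, because NextPolish repairs that damage with the Illumina reads. Run medaka once with your basecaller's model, follow it with four NextPolish rounds, and use those final sequences on Friday.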